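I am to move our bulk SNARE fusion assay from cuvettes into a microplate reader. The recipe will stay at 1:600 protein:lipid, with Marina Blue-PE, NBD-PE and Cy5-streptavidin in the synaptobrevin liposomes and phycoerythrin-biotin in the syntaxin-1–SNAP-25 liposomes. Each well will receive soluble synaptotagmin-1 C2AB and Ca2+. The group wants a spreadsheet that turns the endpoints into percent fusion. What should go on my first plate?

A quick conversion would label as fusion a number that changes with probe placement. With C2AB and Ca2+, exchanging probes between the two liposome types reduces both signals, the lipid one steeply. Using wells changes none of that chemistry, and we lack the Munc18-1, Munc13-1, NSF and αSNAP combination that makes placement nearly irrelevant.

My plate needs both orientations, matched in size, protein and probe loading, with lipid and content mixing read in every well. If fresh batches still disagree beyond their normal scatter, my spreadsheet will show both orientations and call neither percent fusion.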